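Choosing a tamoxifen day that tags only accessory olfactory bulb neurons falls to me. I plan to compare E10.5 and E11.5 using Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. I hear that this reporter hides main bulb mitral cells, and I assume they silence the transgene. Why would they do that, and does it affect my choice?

I am getting ahead of the evidence. The reporter does barely show mitral cells and their axons, but silencing is only a candidate. Unstained tdTomato could just reveal modest expression less well than stained membrane GFP.

Either way, both days will look accessory-specific while also tagging main bulb projections. I will repeat each induction with ROSA26-TRE-mGFP, keeping drivers and dose fixed, and include E12.5 as a positive control for mitral labeling. Reading both reporters, I will pick the day with good accessory labeling and the least mitral contribution, and describe that population as mixed.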